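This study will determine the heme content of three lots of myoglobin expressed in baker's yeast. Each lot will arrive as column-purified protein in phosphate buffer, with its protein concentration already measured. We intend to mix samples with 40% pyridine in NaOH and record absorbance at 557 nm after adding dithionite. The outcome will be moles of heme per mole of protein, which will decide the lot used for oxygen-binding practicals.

The samples are purified protein, and the only quantity sought is total heme after complete reduction. Concentrated pyridine is a concern when heme is extracted from intact cells, such as Candida albicans, to learn what fraction they have reduced. There, 40% pyridine makes the ferrous signal rise before dithionite is added. Our samples contain no cells, and we will deliberately reduce all the heme, so the standard procedure applies.

**Measurement**

1. We will prepare 40% pyridine in 0.2 M NaOH with the customary 500 µM potassium ferricyanide, working in a fume hood.
2. Each lot will be diluted in phosphate buffer to roughly 20–40 µM protein, and the dilution factor will be recorded.
3. The spectrophotometer will be blanked with equal volumes of buffer and reagent.
4. We will mix 500 µL of sample with 500 µL of reagent in a 1 cm cuvette, giving 20% pyridine.
5. We will add 10 µL of fresh 0.5 M dithionite in 0.5 M NaOH, cap and mix, and record the fully reduced spectrum from 500 to 600 nm. Three aliquots will be measured per lot.

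**Calculation**

Heme concentration in the cuvette, in mM, will be the blank-corrected A557 divided by the path length and by 34.7 mM⁻¹ cm⁻¹, the extinction coefficient for the reduced pyridine complex of heme b. Multiplying by 2.02 will account for the added reagent and dithionite, and multiplying by the recorded dilution factor will give the concentration in the original lot. Dividing that value by the protein concentration, also in mM, will give heme per protein.

**Decision**

Myoglobin has one heme-binding site, so a fully loaded preparation has a ratio of one. We will report each lot's mean and standard deviation and select the lot whose ratio is closest to one.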